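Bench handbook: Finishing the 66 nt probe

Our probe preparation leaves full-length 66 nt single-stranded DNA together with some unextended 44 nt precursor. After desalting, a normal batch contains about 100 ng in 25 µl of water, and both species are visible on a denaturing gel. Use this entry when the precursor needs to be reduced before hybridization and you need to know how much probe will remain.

1. Use 38% isopropanol with 7.5% PEG. Although this seems ample for both strands, SPRI binding drops sharply with length. Expect nearly nine-tenths of the probe to bind, but little more than a tenth of the precursor.
2. Add 38.3 µl of beads (20% PEG, 2.5 M NaCl) and 38.8 µl of pure isopropanol per 25 µl. Measure carefully, because reaching 41% can roughly triple precursor carryover.
3. Mix, allow binding, and save the supernatant before washing and eluting, because it holds most of the precursor.
4. If you want that precursor, add another 79 µl of beads and 132 µl of isopropanol to the supernatant. This gives 54.5%, which captures shorter strands along with any missed probe.
5. Divide the probe amount required by about 0.85 to set the input, since some is lost.
6. With new beads, test each oligo at 35%, 38% and 41% by fluorometry, and then check the mixture on a gel. These estimates rest on one formulation, and mixtures can behave differently. Recalibrate for labeled probes or buffers containing PEG.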